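Observations that share a vulnerable step can agree and still be wrong.

A fluorescent reporter, for example, is often validated with an antibody against the protein it should track. If the reporter retains a piece of that protein, the antibody can bind the reporter itself, and the signals coincide even in the wrong cells.

In optical coherence tomography of the eye, collagen can shift light into a polarization that the instrument cannot detect. Intact tissue then looks detached, and switching viewing planes merely displays the same false gap.

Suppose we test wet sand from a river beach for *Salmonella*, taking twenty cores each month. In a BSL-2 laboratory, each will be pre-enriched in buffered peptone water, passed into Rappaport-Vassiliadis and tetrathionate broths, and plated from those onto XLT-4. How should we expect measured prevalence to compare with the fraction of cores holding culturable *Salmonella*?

The two routes impose a similar hurdle, so their failures may coincide.

| Part | Reporter | Eye | Sand |
|---|---|---|---|
| Agreeing evidence | Two signals | Several planes | Two broths |
| Shared dependence | Reporter protein | Polarization | Growth in selective liquid |
| False conclusion | Faithful expression | Detachment | Absence |

The first two invent a finding, whereas culture would lose one, so suspect an underestimate. In surface water, both broths can miss *Salmonella* that grows directly from the pre-enrichment, possibly because stressed cells tolerate them poorly.

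To learn whether sand behaves likewise, also streak every pre-enrichment onto XLT-4. Incubate at 37°C, read at 24 and 48 hours, and confirm up to three suspect colonies by PCR. Note any overgrown plates, tally the positives found only by this route, and require three negative routes before recording "not detected".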